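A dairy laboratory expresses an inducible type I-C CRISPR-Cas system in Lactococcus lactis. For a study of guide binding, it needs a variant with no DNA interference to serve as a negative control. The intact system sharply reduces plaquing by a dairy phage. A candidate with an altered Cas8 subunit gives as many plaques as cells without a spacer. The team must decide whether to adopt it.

**Do the plaque counts show that the candidate is inactive?**

No. Repeated infection cycles can probably build plaques despite partial defence, however strongly the parent protects. Plasmid establishment in a single cell can reveal activity that plaques miss.

**What should the team measure?**

It should measure transformation with three compatible plasmids: empty, protospacer plus functional PAM, and a matched known escape mutant. Induce candidate, parent and no-spacer cells before making them competent. Electroporate equal DNA amounts separately into at least three independent batches, and select transformants. Using colonies per microgram, compute I = log10(empty / target) per batch and subtract the no-spacer value. The parent must clearly reduce target transformation, and escape must match empty in every strain.

**When is the candidate acceptable?**

Its confidence interval should include zero and exclude about 0.5, a suggested margin. Any reproducible, target-specific reduction disqualifies it, and ambiguous results need repeating. The supporting evidence is thin and comes from E. coli type I-E, so the team should confirm sensitivity with a known weakened control.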